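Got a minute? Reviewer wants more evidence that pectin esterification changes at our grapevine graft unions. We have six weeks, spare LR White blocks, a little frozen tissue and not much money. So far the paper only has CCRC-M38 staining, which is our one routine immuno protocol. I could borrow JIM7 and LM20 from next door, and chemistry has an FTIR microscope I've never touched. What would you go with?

I'd borrow JIM7 and LM20. They detect methylesterified homogalacturonan, so they complement CCRC-M38 directly, and you could finish in two or three weeks with your spare blocks.

Borrow the neighbors' anti-rat secondary and protocol too, since both antibodies are rat, whereas CCRC-M38 is mouse. If your routine buffer contains 0.5 M NaCl, keep it for CCRC-M38 only, as it may weaken JIM7 and LM20 labeling and mimic low esterification. Put those two on separate slides, and wash and dilute their secondary in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl, or in ordinary PBS if that works next door. Use a 3% milk block, primary at 1:10 for 90 minutes and secondary at about 1:200 for an hour.

After a pilot slide, run all three antibodies on adjacent sections from at least three grafts per condition, comparing the union with tissue away from it at fixed exposures. Include no-primary controls, because wounded grapevine autofluoresces strongly. Also treat a set with 0.1 M sodium carbonate for an hour or two. This removes methyl esters, so JIM7 and LM20 should fade while CCRC-M38 holds or rises.

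If the reviewer wants a number or an independent method, use the frozen tissue to measure methanol released by saponification, relative to uronic acid, in alcohol-insoluble residue. It's cheap, but dissect the union tightly or you'll dilute any local change.

I'd only try FTIR if a chemist will run it with you on unembedded tissue, since LR White absorbs in the same ester region as pectin.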